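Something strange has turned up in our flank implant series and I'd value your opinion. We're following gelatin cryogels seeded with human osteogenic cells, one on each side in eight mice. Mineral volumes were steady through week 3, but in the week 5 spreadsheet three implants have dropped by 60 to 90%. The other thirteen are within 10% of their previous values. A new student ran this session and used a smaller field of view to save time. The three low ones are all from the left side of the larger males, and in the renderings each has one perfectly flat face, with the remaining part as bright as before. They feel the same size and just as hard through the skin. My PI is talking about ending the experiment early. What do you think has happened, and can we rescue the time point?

The three implants were almost certainly clipped by the smaller field of view. A perfectly flat face is typical of a scan boundary, and larger mice would push a flank implant outside it. Real resorption wouldn't leave a plane with unchanged brightness and hardness, so I wouldn't end the experiment.

1. Open the full slice stacks and check whether each flat face meets the edge of the volume. If it lies inside, look for a cropped analysis region and simply redraw it.
2. If the raw projections were saved, ask whether a larger volume can be reconstructed. This only recovers the measurement if the implants stayed in view.
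3. Otherwise, rescan now with the week 3 settings, provided your protocol allows the extra anesthetic and dose. Include both implants in each affected mouse, so the right side shows any shift due to date or settings, and record the actual day.
4. If you can't rescan, mark those three values as missing for technical reasons and use a mixed model. Don't estimate the missing portions.

Check the other thirteen for smaller clips, and see whether the voxel size changed, since that can shift thresholded volumes. For future sessions, save a fixed protocol sized for your largest male, and have the operator confirm that both implants are fully captured before waking the mouse.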